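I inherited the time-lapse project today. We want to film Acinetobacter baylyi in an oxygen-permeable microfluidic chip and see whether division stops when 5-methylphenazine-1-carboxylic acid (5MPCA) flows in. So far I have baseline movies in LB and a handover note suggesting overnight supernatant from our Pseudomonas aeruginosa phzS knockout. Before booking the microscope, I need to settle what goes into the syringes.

A phzS knockout does not necessarily leave 5MPCA in its medium, so I could film cells that were never exposed. Reports conflict, and I will check my filtrates by LC-MS. My source will be E. coli K-12 with a plasmid expressing phzA-G, phzM and phzS frameshifted late, at nucleotide 998. I will grow it overnight at 30 °C, under selection provided Acinetobacter tolerates the antibiotic. Reduction strengthens the filtrate, so I will add dithiothreitol to 5 mM when loading the syringes. Neighboring channels will get reduced empty-vector filtrate and the reductant alone.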